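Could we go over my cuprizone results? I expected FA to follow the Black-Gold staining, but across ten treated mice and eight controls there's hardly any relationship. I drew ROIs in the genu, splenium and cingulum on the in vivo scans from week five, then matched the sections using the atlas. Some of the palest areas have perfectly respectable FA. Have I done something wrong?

Probably not. FA is a poor guide to myelin, particularly at week five of cuprizone. Aligned axonal membranes generate most of the anisotropy, so demyelinated tracts can retain respectable FA. Microglial accumulation and axonal injury are also prominent then, and can lower axial diffusivity while masking the expected rise in radial diffusivity.

Start by plotting axial and radial diffusivity separately against Black-Gold, with one point per mouse and the groups marked. Do this for each region, because baseline FA differences can swamp the treatment effect. Radial diffusivity in the splenium is your best bet, since the caudal callosum usually demyelinates most reliably.

Next, check the sampling. Demyelination is patchy, and an atlas match can miss by a few hundred microns. Match using each animal's own landmarks, average two or three sections across the MRI slice, and keep ROIs clear of the ventricles. Black-Gold also depends on development time, so compare each staining batch with its own controls.

If you have spare sections, stain for Iba1 and either APP or SMI-32. Dense microglia and damaged axons in those pale areas would support the biological explanation. For another cohort, add magnetisation transfer imaging and a later scan, around weeks ten to twelve of continued treatment, when inflammation has eased and radial diffusivity tends to reflect myelin loss better.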